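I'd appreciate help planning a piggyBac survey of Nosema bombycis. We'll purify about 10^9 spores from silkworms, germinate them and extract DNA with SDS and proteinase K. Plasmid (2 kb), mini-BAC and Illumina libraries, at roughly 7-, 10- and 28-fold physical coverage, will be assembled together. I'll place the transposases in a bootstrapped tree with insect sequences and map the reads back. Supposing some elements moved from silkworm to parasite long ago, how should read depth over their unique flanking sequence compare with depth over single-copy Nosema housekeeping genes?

I'll follow the DNA from the silkworm onwards. Purification removes most host tissue, but some host DNA may cling to the spores, and SDS and proteinase K will recover it along with the DNA released by germination. Ungerminated spores mostly stay behind, which lowers yield without favouring one parasite locus over another. Could host DNA then masquerade as a transferred element? With a genome of roughly 15 Mb, 10^9 spores hold some tens of micrograms of DNA. The silkworm genome is roughly thirty times larger, so even 10% host DNA by mass would give unique host sequence only about 0.4% of the parasite's depth. Equal depth would need about thirty times more host than parasite DNA, which is implausible for purified spores. High-copy host transposons could still assemble, but their unique flanks would be barely covered.

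Next come the libraries. Cloning and amplification can under-represent very AT-rich sequence, so I would compare windows of similar composition, mainly using the Illumina reads. This should cause modest scatter, far short of the gap between resident and contaminating DNA. Physical coverage includes the unsequenced middles of inserts, so the baseline must be the measured read depth of the housekeeping genes.

At assembly and mapping, related copies can collapse together and collect each other's reads, including stray host reads. That inflates depth inside the element but largely spares unique flanks. I would check that reads and mate pairs cross the junctions, to exclude a false join.

For an ancient, fixed insertion, I expect the unique flanks to have about the same depth as single-copy Nosema housekeeping genes, a ratio near 1, because they are ordinary parasite chromosome. Host carry-over would give a ratio near zero. Matching depth and supported junctions establish residence in Nosema, while the tree addresses the donor and direction of transfer.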